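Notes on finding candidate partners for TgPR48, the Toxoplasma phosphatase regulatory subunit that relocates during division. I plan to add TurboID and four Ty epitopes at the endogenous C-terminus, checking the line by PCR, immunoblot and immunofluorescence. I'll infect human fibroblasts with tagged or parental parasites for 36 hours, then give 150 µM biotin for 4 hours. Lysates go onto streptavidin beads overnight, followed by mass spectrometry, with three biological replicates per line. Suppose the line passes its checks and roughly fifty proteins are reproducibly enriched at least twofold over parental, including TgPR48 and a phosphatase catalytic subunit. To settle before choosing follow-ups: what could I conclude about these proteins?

My first question is whether adding roughly 40 kDa of enzyme and epitopes could misplace TgPR48, so that it labels the wrong neighbours. To spoil the list, much of the fusion would have to sit somewhere abnormal. With expression from the native locus, satisfactory immunofluorescence and recovery of a catalytic subunit, that seems unlikely, although the tag could still weaken an individual contact.

I also wonder about bystanders. The parental line accounts for naturally biotinylated proteins and bead binders, but not for abundant proteins that simply pass near TurboID. Over four hours, some of my fifty will probably be of that kind. That affects how I rank them without undermining the screen. Four hours in an asynchronous culture also pools the locations TgPR48 visits, so I can't assign a hit to a division stage.

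I could conclude that these are credible candidate neighbours of TgPR48, probably including real partners. TgPR48 itself shows that labelling and capture worked, and the catalytic subunit is the strongest candidate for a complex member. Enrichment alone doesn't establish direct binding or substrate status. I'd follow up the catalytic subunit and the most enriched division-related hits by reciprocal co-immunoprecipitation and colocalisation through division.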